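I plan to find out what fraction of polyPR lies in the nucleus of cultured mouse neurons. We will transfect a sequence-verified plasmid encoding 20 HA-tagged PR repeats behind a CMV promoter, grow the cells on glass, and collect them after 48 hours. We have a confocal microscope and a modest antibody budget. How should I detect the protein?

Repeats can rearrange during cloning, but your sequencing answers that concern. The other question with any antibody readout is whether confirming it with a similar one would just repeat its mistake. Two tests can miss a target together if both need something the sample doesn't supply. Long polyPR expressed from an endogenous promoter in mice can elude both tag and repeat antibodies, each of which needs enough accessible epitope in fixed tissue.

Your construct, however, is short and strongly overexpressed, and polyPR of that kind stains. Ordinary immunofluorescence is the right method. Fix in 4% formaldehyde for 15 minutes, permeabilize, and stain with anti-HA and DAPI, taking background from untransfected neurons. Collect unsaturated confocal stacks, outline the nuclei with DAPI, and divide nuclear signal by whole-cell signal. Expect most of it to be nuclear.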